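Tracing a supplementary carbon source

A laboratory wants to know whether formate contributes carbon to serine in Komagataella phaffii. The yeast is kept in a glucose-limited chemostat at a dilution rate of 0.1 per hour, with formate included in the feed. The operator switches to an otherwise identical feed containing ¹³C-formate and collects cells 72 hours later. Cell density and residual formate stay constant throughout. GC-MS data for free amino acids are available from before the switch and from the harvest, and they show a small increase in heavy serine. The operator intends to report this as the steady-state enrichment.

Constant density at a dilution rate of 0.1 per hour means that these cells are growing, with glucose supplying energy throughout. The 72-hour sample is therefore suitable.

A harvest this late can mislead when non-growing yeast has only formate to live on. Such cells probably starve, and unlabelled carbon from their biomass dilutes the free amino acids, so a harvest near 24 hours is preferred. The chemostat has a continuous energy supply, and its steady residual formate shows that consumption has held up. Three days also allows about seven volume changes, which washes out nearly all the original biomass.

Proceed with the ordinary calculation. Correct the peak areas for natural isotopes other than serine's own carbons, then divide each isotopologue's area by their sum. Subtract the M+0 fraction at harvest from the M+0 fraction before the switch. Use fragments whose unlabelled distributions agree with theory within 5%, and check that the difference exceeds both that measured error and replicate scatter. If it does, report it as the steady-state labelling under these conditions.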